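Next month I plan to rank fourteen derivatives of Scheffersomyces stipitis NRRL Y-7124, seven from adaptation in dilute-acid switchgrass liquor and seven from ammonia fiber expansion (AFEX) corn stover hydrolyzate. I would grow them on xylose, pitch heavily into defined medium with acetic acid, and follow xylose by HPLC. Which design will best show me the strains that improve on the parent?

Add a glucose-grown inoculum for every strain. With xylose-grown cells alone, you could pass over about half of your improved strains. AFEX-adapted strains stand out after xylose, whereas one liquor-adapted line looks ordinary or worse after xylose and runs at two to three times the parent's rate after glucose. Whether that reflects better sugar switching or healthier cells at harvest is unsettled.

1. Prepare 30 precultures by growing all fourteen strains and the parent separately on 150 g/L glucose and on 150 g/L xylose. Use defined medium at pH 6 and 25°C for 96 h, and measure leftover sugar and ethanol.

2. Inoculate each to an A620 of 50 in defined medium at pH 6.0 containing 75 g/L xylose and 5, 10 or 15 g/L acetic acid.

3. Average xylose uptake per unit of biomass across the acid levels, then rank against the parent within each preculture sugar.

4. Take the leaders of both rankings into your process hydrolyzate, and make your selection there on volumetric and specific rates.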